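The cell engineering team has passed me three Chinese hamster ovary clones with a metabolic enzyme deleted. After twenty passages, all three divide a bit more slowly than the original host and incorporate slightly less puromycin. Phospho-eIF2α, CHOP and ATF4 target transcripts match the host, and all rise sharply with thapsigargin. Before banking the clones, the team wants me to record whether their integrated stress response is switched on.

Twenty passages is plenty of time to adapt. Feedback may dampen both phosphorylation and transcription, so these negative markers could all be missing the same weak response. Thapsigargin doesn't reassure me, because it only tests whether we can see a big one. For now, the record should say that the markers were unchanged and low-level activation remains possible. What I need is a measurement of ATF4 translation.

1. I'll transduce host and clones with a red fluorescent protein placed behind ATF4's two upstream open reading frames. GFP from a separate copy of the same promoter will control for promoter activity and overall translation. I'll keep transduction under 50% and sort every line identically.
2. Each line gets vehicle or ISRIB, which counteracts the response, at 500 nM for 24 hours. Overnight thapsigargin at 250 nM checks inducibility. Both doses need titrating in hamster cells.
3. I'll collect at least 5,000 single cells per sample by flow cytometry on four separate days.
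4. From each cell's red/GFP, I'll calculate R = sample median ratio / same-day vehicle-treated host median ratio. Days are my replicates, and their scatter will tell me whether to add more.
5. I'll restore the enzyme with a blue fluorescent tag and compare R with a tag-only control, counting only blue cells.

I'll record activation if R reproducibly exceeds 1 across clones and both ISRIB and the restored enzyme move it toward host levels. First I must look at the colors separately, since a drop in GFP also raises R. ISRIB may lower the host's signal too, so I'll test the genotype-by-treatment interaction.

The evidence behind this approach is narrow, and there is no established cutoff. If we can run ribosome profiling, I'll check that endogenous ATF4 gains footprints without a matching rise in mRNA. Whether the response explains the slow division needs its own ISRIB experiment.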